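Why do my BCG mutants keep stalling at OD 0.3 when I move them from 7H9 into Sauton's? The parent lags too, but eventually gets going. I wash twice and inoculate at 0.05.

My best bet is that the switch is too harsh at that density. Washing removes the albumin that protects cells from fatty acids, including those released by Tween, and two or three doublings is about what stored nutrients could support. Take mid-log cells, wash once in warm Sauton's with detergent, and start at 0.15 to 0.2. Passage through 1:1 7H9 and Sauton's first, and try 0.05% tyloxapol in place of Tween.

Since the parent lags too, the medium is the next suspect. Check that the pH is 7.2 to 7.4 and the iron hasn't precipitated, and add zinc sulfate to about 1 mg/L if your recipe omits it. Look for clumps or a ring on the flask as well, because aggregation can flatten the OD while growth continues.

The mutants could also have a real nutritional defect that 7H9 masks. To tell, split a stalled culture into no addition, zinc, 0.5% BSA, 0.2% glucose and 0.5 g/L ammonium sulfate, and follow it for a week beside the parent. Rescue by BSA suggests toxicity, while the others point to metal, carbon or nitrogen limitation.

If they still stall after adaptation, test a complemented strain, as this may be your phenotype. If you just need culture filtrate, grow the biomass in 7H9 and transfer all strains into Sauton's at 0.5 to 0.8.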